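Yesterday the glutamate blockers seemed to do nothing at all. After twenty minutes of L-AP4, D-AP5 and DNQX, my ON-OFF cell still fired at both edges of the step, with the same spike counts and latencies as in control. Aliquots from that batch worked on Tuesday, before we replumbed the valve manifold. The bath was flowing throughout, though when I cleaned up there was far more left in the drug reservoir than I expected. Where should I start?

Start with the manifold, because the drugs almost certainly never reached the bath. The full reservoir and unchanged response suggest that control solution kept flowing, and you can test that without tissue.

1. Check whether the lines or valve channels were swapped. Put dyed water in the drug reservoir and plain water in the others, mark the levels, and switch exactly as you did yesterday. If the wrong reservoir drains, trace the tubing, reconnect it and label both ends.

2. Check whether the control line closes. If both reservoirs drain, or dye flows only when you clamp the control line, control solution is diluting or holding back the drug. Reseat the tubing in its pinch valve or correct the stopcock, and set the reservoirs at equal heights.

3. Look for an airlock, kink or stuck valve if the drug line barely runs even with control clamped. Prime it with a syringe, and move it to a spare channel if it still won't flow.

Once dye comes through, time its arrival and how long the chamber takes to exchange fully, since replumbing may have changed the dead volume. Rinse thoroughly and prime the line with gassed drug solution before your next cell. Keep marking the reservoir during experiments: at 4 mL/min, for example, it should lose 20 mL in five minutes, so you'll spot a failure early.

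On the next cell, use the same batch and repeat the light step every 30 seconds during wash-in. Both ON and OFF responses should collapse within a few minutes of arrival. If the manifold still misbehaves, bypass it with a single inlet line moved between bottles. I'd only recheck the dilutions and make fresh stocks if the responses survive confirmed delivery.

Mark yesterday's recording as a suspected delivery failure, and check any other drug runs since the replumbing.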